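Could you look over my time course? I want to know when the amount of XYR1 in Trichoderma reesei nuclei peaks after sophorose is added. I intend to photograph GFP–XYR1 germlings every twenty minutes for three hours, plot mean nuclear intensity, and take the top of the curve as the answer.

Add time-matched anti-GFP blots, because brightness may outlast intact XYR1. In non-denaturing extracts of these germlings, the full-length fusion declines between hours one and three as GFP-sized fragments build up, yet nuclei reportedly look bright. Extraction itself might cause this, so split early and late samples between your usual lysis and immediate hot SDS lysis, and blot them together. If both SDS samples are mostly full length, take your peak from the images. If fragments stay prominent, time the whole-cell peak from full-length bands in denatured samples and label your imaging curve GFP signal.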